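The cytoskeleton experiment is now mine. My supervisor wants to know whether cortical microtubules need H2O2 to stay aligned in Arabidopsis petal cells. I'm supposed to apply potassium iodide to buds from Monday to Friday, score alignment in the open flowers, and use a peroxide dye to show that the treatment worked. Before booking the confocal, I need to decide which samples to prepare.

I should stain for superoxide as well as H2O2, in both mock and treated flowers. Mature Arabidopsis petals give a stronger dihydroethidium (DHE) superoxide signal after repeated iodide doses. That finding rests on one dye judged by eye, and other labs see the opposite direction in pathogen-exposed or ROS-overproducing mutant roots, so I want my own numbers.

Repeated iodide does reduce microtubule alignment in these petals. With only the peroxide dye, I would be tempted to blame H2O2 loss without ever seeing the second change.

That means four sets of petals, each drawn from several plants. One mock set and one treated set get 40 µM DHE. The other two get 10 µM CM-H2DCFDA and three washes afterward. Both incubations last 30 minutes in 50 mM PBS, pH 7.4. I'll lock the settings for each dye and measure comparable epidermal areas.

I expect DHE to go up, which I'll confirm with nitroblue tetrazolium. I'm booking time for all four sets and will describe the alignment result as an iodide effect, with both signals beside it.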